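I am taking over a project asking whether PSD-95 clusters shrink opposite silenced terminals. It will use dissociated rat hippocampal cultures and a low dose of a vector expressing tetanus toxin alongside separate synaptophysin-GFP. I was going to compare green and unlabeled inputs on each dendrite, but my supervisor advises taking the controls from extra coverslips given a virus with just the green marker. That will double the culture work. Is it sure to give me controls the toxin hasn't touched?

Yes, because those coverslips never receive toxin. My original plan offers no such assurance. In these cultures, many terminals lacking intact VAMP2, the toxin's substrate, show no GFP, and they get through even a strict cutoff. They might be a minority of neighbors, but counting any silent ones as active would make real shrinkage look smaller or hide it. Perhaps toxin acts where GFP is too faint to see, although that is untested, and they could instead be immature, badly stained or using another VAMP.

Whether I'll get a better estimate overall is a separate matter, since the two designs haven't been run head to head. I give up same-dendrite pairs, and the dishes may differ in network activity. Here is what I'll do.

First, I'll divide each plating between the toxin vector and the reporter-only virus, infecting sparsely at the same age. Second, I'll fix them at the same age, stain them together and use identical imaging settings. Third, I'll select spines clearly contacted by a green terminal in both groups, which also accounts for the virus preferring certain neurons. Finally, I'll compare PSD-95 cluster size between groups across several preparations.

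If I want the pairing back, I can accept individual neighbors that load FM dye on stimulation. Or I can stain both culture types for bassoon and intact VAMP2, choose GFP-negative neighbors by my usual rules with the VAMP2 channel hidden, and compare the VAMP2-negative fractions over several preparations. The stain counts only if most toxin-free terminals are positive and green toxin terminals are negative.

A close, precise match would make neighbors reasonable controls. An excess in toxin cultures would make them suspect without telling me why, and a noisy result would not clear them. Until they pass, my controls come from the reporter-only coverslips, so I'll plate the extra set.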